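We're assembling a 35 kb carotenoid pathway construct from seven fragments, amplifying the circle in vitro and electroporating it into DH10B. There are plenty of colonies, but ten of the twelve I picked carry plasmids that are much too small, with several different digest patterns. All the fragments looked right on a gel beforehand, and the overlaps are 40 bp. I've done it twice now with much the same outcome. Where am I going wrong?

Most likely your assembly makes a few small, incorrect circles, and the later steps enrich them. Assuming you're using oriC amplification, any circle carrying the origin can replicate, and smaller ones both amplify faster and electroporate better. Several digest patterns fit that, and a gel of the fragments wouldn't reveal the problem.

First, sequence the two larger clones, because you may already have your construct. Send three or four small ones for whole-plasmid sequencing too, and run a digest of the amplified DNA from before electroporation on a 0.6% gel. If it is already mostly wrong, the trouble is in vitro.

Junctions at fragment ends point to misassembly. Check that the overlaps don't resemble one another or sit within reused promoters or terminators, and move any that do into unique sequence. Gel-purify the fragments to remove misprimed products, treat PCR products with DpnI, and mix them in equimolar amounts. Then use the shortest amplification that gives visible product, without reamplifying. It also helps to put oriC and the resistance marker on separate fragments on opposite sides of the circle, so that fewer shortcuts yield colonies.

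If the amplified DNA looks right, suspect deletion in the cells, driven by pathway burden or repeats. Use a single-copy backbone, keep the pathway repressed, and recover and grow at 30 °C. Deletions between repeated parts can happen even in DH10B, which is recA deficient, so swap those parts for different ones if the breakpoints land there.

On the next plates, pick small, late colonies as well, since the biggest often carry deletions. Colour is a useful screen if the pathway is expressed, although partial pathways can make pigment too. Screen 24 to 48 by junction PCR before prepping.

If full-length clones remain rare, build two or three subassemblies, verify them, and join those. You can also electroporate a desalted Gibson assembly directly, accepting far fewer colonies to avoid the amplification bias.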